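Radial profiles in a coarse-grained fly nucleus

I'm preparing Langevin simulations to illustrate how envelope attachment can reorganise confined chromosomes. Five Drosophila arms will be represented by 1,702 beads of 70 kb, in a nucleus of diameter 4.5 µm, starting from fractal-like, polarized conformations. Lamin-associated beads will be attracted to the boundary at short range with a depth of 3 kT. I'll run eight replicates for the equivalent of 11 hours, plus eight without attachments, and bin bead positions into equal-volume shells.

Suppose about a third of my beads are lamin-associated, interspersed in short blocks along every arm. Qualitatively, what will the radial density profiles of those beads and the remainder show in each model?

With attachments, lamin-associated beads will peak sharply at the envelope and be depleted inside. The remaining beads will be underrepresented in that contact layer, with a broad shoulder or peak just inside it. Without attachments, both classes will have essentially the same profile, roughly flat through the interior and falling near the wall.

A 3 kT well gives a contact a Boltzmann weight of about 20, and neighbouring beads in a block bind cooperatively. Because the blocks are short and interspersed, they pull the intervening chromatin outward too, leaving it in inward-facing loops and lowering the central density. Without attraction, the two classes are physically identical, and the wall simply restricts their conformations.

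Real sites probably vary in affinity, but that would overturn this pattern only if most were too weak to bind. A spread around 3 kT would mainly change which blocks stay attached and the height of the peak. A single strength is adequate for your qualitative illustration.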